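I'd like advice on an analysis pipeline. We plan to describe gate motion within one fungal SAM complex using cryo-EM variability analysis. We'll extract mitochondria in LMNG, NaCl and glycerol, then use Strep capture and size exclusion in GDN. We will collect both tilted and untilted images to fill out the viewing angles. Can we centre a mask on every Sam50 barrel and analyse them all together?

Preferred orientation is what most people would query, and your tilted collection already addresses it.

Pooling, though, supposes that all the masked objects have equivalent surroundings. Solubilized proteins can pick up neighbours they never had in the membrane, and masking a neighbour hides its density while leaving its influence on conformation.

Some of your barrels may well be joined by their edge strands to an inverted second complex, with both gates open. The software could arrange these and the free barrels along a smooth trajectory, which you would mistake for the motion of one complex. Separating them avoids that, but sacrifices particles that variability analysis badly needs.

The pipeline should therefore begin at the bench. Put 200 mM arginine in the extraction buffer before the detergent, verify pH 8.0, and retain it through affinity elution. Size exclusion can run without it. It raises the share of single complexes, probably by damping nonspecific interactions. Additives like this can be found through heat-induced unfolding and aggregation assays, but those don't report copy number, so compare treated and untreated final samples on blue-native PAGE. Then classify in a box large enough to show a dimer, remove the remaining pairs, and only afterwards apply your barrel mask.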